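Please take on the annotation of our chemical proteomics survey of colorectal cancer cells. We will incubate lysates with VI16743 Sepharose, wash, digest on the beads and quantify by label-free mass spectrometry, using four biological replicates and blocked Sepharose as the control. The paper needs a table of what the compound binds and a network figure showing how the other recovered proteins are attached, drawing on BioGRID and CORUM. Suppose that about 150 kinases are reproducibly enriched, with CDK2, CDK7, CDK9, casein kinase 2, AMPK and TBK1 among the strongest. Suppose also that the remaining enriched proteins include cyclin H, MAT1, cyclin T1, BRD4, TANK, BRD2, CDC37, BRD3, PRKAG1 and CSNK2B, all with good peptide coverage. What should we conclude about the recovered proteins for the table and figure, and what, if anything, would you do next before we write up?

Most of this list fits a broad ATP-site ligand recovering kinases with their partners. I would expect cyclin H and MAT1 to arrive with CDK7, cyclin T1 with CDK9, TANK with TBK1, PRKAG1 with AMPK and CSNK2B with casein kinase 2. CDC37 plausibly accompanies several client kinases. Blocked Sepharose and four replicates make matrix binding and chance unlikely explanations, but neither they nor peptide coverage distinguish direct binding from indirect recovery.

The tempting step is to attach BRD4 to CDK9 and cyclin T1, then hang BRD2 and BRD3 from BRD4. The databases may well allow it. Yet BRD2 and BRD3 lack the C-terminal segment through which BRD4 binds that complex, and recovering all three suggests a shared property. Each has two bromodomains, whose acetyl-lysine pockets can accommodate the kinds of heterocycle that bind kinase hinges. Immobilised ligand is probably in large excess over these proteins, so kinases need not crowd them out, and even modest affinity could suffice. I think direct binding is a serious possibility, which would make both the table and the figure misleading.

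Recovery on chromatin fragments could also explain the trio, although I would then expect prominent histones and other chromatin proteins. Competition with free VI16743 would settle little, because it would displace kinases and their passengers together. Occupying only the bromodomains is more informative, since BRD4 carried by CDK9 should largely remain.

Before writing up, I would repeat the pulldown with lysate preincubated with about 10 µM JQ1 or vehicle. If the BET proteins fall while CDK9 and cyclin T1 hold steady, I would confirm that purified bromodomains bind the beads, which excludes a chromatin bridge, and then list them as direct binders of the immobilised compound. Until then, they stay unassigned in the figure, the kinases are listed as probable direct targets, and the established partners receive edges marked as inferred.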